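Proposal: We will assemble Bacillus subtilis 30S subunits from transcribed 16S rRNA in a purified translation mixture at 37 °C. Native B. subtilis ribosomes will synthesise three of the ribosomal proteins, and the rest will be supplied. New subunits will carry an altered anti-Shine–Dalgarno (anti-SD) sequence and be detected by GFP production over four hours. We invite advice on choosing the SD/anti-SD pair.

Review: The product will be measured in the presence of machinery that does the same job. When a newcomer is feeble, even slight cross-reaction from the established population can rival its signal. Here native ribosomes may translate the GFP message, and their output could be credited to assembly or bury a real success.

For Bacillus this is only a suspicion. Even in the purified E. coli system, labs disagree, with leak from published orthogonal SDs ranging from undetectable to about 10% of normal expression.

The authors should begin with a published pair and test it in their own mixture. Give native ribosomes the candidate reporter and a normal one separately, include a blank without 16S, and take the ratio of outputs. If the candidate leaks, they could complement both the standard strong SD and the anti-SD, preserving antiparallel pairing and start-codon spacing. That can reach background, about 2%, in the E. coli system, but needs retesting here. The new subunits may read other messages, which is acceptable. Select a pair whose reporter they translate and native ribosomes ignore.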